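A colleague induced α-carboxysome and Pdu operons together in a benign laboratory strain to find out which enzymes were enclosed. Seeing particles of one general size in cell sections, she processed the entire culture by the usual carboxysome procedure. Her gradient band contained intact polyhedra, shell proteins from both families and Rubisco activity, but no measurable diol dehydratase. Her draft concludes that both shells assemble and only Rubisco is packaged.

Grow a fresh culture, split it before lysis, and run the standard carboxysome and Pdu purifications side by side without modification. Then test each product for both Rubisco and dehydratase.

The carboxysome procedure can miss Pdu particles of the same size, so the draft's conclusion does not follow. Finding Pdu shell proteins is no reassurance, because shells can mix while cargoes stay largely apart. Look for dehydratase in the lysate and discards too. As this behaviour is known from just one host, confirm it by processing single-operon strains both ways.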